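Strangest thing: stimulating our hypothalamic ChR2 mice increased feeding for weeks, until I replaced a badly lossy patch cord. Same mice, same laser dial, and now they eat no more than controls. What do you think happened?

You're probably delivering much more light now. The dial setting that worked through a lossy cord could, through a good one, push your neurons into depolarization block, heat the tissue or recruit more distant ChR2 cells that drive competing behaviors.

Measure both cords at that setting, ideally through a spare implant, then turn the laser down until the new output matches the old. If the old cord is gone, try roughly 0.5, 1, 2, 5 and 10 mW at the tip in counterbalanced sessions, with sated mice at the usual time of day. Feeding that returns at lower power would largely settle it. Use a neutral density filter if the laser is unstable when turned down, and avoid the current setting meanwhile.

If the meter instead shows less light, check for a dirty ferrule, a gap in the sleeve, or a core size or numerical aperture larger than the implant's. A mismatched cord can look bright and still couple poorly.

If matching power doesn't restore feeding, check that the new cord isn't tugging on the mice, rest them for several days and retry, with the old cord if possible. Continued failure would make me check histology for damage under the tip and stimulation-evoked c-Fos. From now on, set each session by measured milliwatts, since the dial can't tell you what reaches the mouse.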